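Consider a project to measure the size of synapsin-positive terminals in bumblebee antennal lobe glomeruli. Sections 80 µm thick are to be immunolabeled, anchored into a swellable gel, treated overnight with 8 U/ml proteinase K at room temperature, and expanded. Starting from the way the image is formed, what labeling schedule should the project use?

Test a second antibody round after digestion on one brain, and retain the first round regardless.

Brightness depends on fluorophores per volume. If N fluorophores remain in an original volume V and the gel expands by a linear factor F, their density is N/(VF³). Expanded specimens are thus generally dimmer, and at a given F, raising the density means adding label. Staining once assumes that digestion leaves almost nothing to bind. In honeybee sections, however, repeating both antibodies improves the signal, if only anecdotally. Whether bumblebees benefit is unknown.

Before expanding, repeat the original incubations, for example two days in 3c11 at 1:50 and two in secondary at 1:250, at 4 °C. Compare this gel with one stained once, one given only extra secondary, and a control given secondary twice without any primary. Match settings and depth, and multiply background-subtracted intensity by each gel's F³ as an approximate correction.

If terminals brighten and the control stays dark, adopt the full repeat, or secondary alone if it is as good. Otherwise, stain once.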